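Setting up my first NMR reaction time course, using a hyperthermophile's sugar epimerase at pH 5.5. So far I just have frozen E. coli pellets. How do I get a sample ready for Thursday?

If the enzyme is His-tagged, I'd purify it from unheated lysate on nickel or cobalt resin, eluting at pH 7.5. Otherwise, heat-treat the lysate, which is usually clean enough for following a sugar by NMR. Either takes about a day, but heat-enriched enzyme that is soluble at neutral pH can sometimes precipitate at pH 5.5. Aim to finish Tuesday, leaving Wednesday for a trial.

Resuspend the pellets at 5 mL per gram in 50 mM phosphate, 150 mM NaCl, pH 7.5. Sonicate on ice and spin at 15,000 g or more for 20 minutes. For heat treatment, hold the supernatant at 75 °C for 20 minutes, chill and spin again. Try a small portion first, and check on a gel that your enzyme stays soluble.

Use a desalting column to exchange into 10 mM phosphate, 50 mM NaCl, pH 7.4, adding any cofactor your epimerase needs. This also removes metabolites that would crowd the spectrum. Avoid glycerol, Tris and HEPES, whose signals overlap sugars, and prerinse any concentrators to remove glycerol. Before committing the batch, hold an aliquot at the reaction's pH, concentration and temperature for the length of a run. Spin, compare supernatant and pellet on a gel, and confirm that the supernatant is active. Leftover host proteins often precipitate, but if your enzyme does too, switch to an unheated prep, using ion exchange if it is untagged.

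For each tube, make 600 µL containing 25 mM deuterated acetate at pH 5.5, 50 mM NaCl, 10 to 20 mM sugar, 10% D2O and a little DSS, and use water suppression. Mostly D2O gives a better view near the water peak, but some epimerases incorporate deuterium, erasing signals you wanted to follow. Let the sugar's anomers equilibrate beforehand. On Wednesday, try roughly 0.1, 1 and 10 µM enzyme in a heat block, checking the final pH, and choose a level giving about half the final conversion in 30 minutes.

Ask the facility now about the probe's temperature limit; 60 °C is a reasonable start if allowed. On Thursday, shim and record a substrate-only spectrum at temperature, add enzyme, note the time and collect spectra every few minutes. Include a heated no-enzyme control and, ideally, an identically treated empty-vector extract.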